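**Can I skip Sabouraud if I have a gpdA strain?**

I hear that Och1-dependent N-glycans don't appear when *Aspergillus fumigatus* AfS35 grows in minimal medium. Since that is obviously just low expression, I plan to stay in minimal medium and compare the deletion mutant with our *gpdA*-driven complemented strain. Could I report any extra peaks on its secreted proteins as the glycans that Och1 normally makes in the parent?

**Best answer**

Keep Sabouraud in the experiment, and include the parent. Lower expression is the probable explanation, but it isn't settled. Driving the gene from *gpdA* does bring out at least some of these glycans in minimal medium. However, that tells you what strongly expressed Och1 can do, and your claim concerns native levels.

Grow parent, mutant and complemented strain in both media for three days at 37 °C. Make the Sabouraud with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Use the whole recipe, as the effect can't be assigned to one ingredient. Release glycans from equal amounts of secreted protein, and take uninoculated broth through the same workup to identify its background.

Expect parent and mutant to match in minimal medium and differ in Sabouraud, with the *gpdA* strain giving stronger Och1-dependent signals than the parent. Report the peaks that occur in the parent, are missing from mutant and blank, and come back on complementation.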